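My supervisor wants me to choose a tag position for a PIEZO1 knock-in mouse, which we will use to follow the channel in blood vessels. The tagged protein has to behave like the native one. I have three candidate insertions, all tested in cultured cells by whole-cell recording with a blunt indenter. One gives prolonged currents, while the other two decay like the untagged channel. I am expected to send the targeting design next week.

The two apparently harmless insertions need the closest look, because one of them will become a mouse. Under a fixed indenter the load ebbs as the cell deforms, and the resulting deactivation probably masks some inactivation defects. I could end up breeding a gain-of-function line.

I will put all three, plus the untagged channel, through cell-attached pressure clamp before ordering. Using high potassium outside and −60 mV, I will apply half-second suctions every 5 mmHg to −80 mmHg, priming each with a second at +5 mmHg. I will average peak/end current over three almost saturating steps. The untagged channel should retain about a fifth of its peak, and retaining about half would disqualify a tag.

Next I will deliver −60 mmHg both from rest and directly after 500 ms at −20 mmHg, since patch adaptation can also produce decay. A tag passes only if its conditioned-to-rested ratio and its decay both match the control.

Reports on this masking are not unanimous. Comparing my prolonged insertion across both assays will give me a local check.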